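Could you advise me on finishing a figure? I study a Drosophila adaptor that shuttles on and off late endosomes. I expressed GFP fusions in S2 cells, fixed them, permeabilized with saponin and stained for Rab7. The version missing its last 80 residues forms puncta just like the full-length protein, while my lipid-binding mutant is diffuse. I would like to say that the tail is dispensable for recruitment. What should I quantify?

Quantify how much of the adaptor sits on endosomes while the cells are alive. Fixation and saponin can let the cytosolic pool escape, leaving convincing puncta even if recruitment has fallen severalfold. Your diffuse mutant offers no reassurance, because two similarly defective constructs can look quite different once processed.

1. Express each fusion near endogenous levels alongside a little mCherry-Rab7. Include free GFP to show what overlapping cytosol contributes.
2. Take live confocal images at normal culture temperature, keeping the cytosol detectable and the puncta unsaturated.
3. Segment endosomes from mCherry alone, using the same rule everywhere.
4. Subtract background, divide summed endosomal GFP by summed cellular GFP, and multiply by 100.
5. Compare with full length, using about 20–30 cells per construct from independent transfections.

Experience differs between labs, and processing sometimes destroys real localization instead, so compare all three constructs before and after your staining protocol. Until then, write that the truncation is detectable on endosomes after fixation and that the tail's role in efficient targeting is unresolved.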